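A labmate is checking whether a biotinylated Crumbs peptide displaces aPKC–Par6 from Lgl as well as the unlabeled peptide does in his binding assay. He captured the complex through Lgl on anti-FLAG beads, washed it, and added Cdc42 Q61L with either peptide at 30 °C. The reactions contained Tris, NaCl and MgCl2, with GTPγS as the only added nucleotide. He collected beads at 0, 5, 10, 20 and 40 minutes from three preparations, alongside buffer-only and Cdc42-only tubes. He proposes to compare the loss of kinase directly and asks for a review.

There is no ATP in these reactions, and the GTPγS is there to keep Cdc42 active. He is measuring displacement by binding partners, which proceeds without phosphorylation.

Washed aPKC–Par6–Lgl does cause trouble when the question concerns ATP-driven release. The isolated kinase acts largely nucleotide-free, so ATP rapidly frees it and skips the ADP departure that the regulators are thought to promote. Such experiments need Mg-ADP preloading and a low temperature. Here there is no ATP to take that shortcut, so nothing calls for preloading or cooling. His design suits his question, and he can analyze the samples as planned.

1. He should quantify aPKC and Lgl in each lane, checking that both signals lie within the linear range of detection.
2. He should divide aPKC by Lgl to correct for bead recovery, then divide by the time-zero ratio for that reaction.
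3. He should plot the buffer-only and Cdc42-only curves beside the peptide curves. These show spontaneous loss and the contribution of the GTPase. With Cdc42 and an active peptide at this temperature, losing roughly half in 20 minutes is a reasonable expectation, so his sampling times are appropriate.
4. He should fit F(t) = P + (1 − P)exp(−kt), with P representing the kinase that stays bound, and calculate the initial rate as k(1 − P). If a curve does not approach a plateau, he should use early slopes for all conditions.
5. He should subtract the Cdc42-only rate, compare the two peptides within each preparation, and report the ratios with their spread.
6. If the peptides look identical, he should repeat the comparison at a lower concentration, since saturation can conceal a difference in affinity.

The result will tell him whether the label affects displacement in this binding assay, which is what he set out to learn. His direct comparison can go ahead.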